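A growing population fills with whichever members escape its handicaps, so users should consider what their cultures select for.

In dividing T cells carrying an HIV reporter, integrated copies dwindle within a week, probably because cells expressing viral genes are outgrown. Silent copies persist, and a late harvest misrepresents what was originally there.

In Candida, every clone recovered after a gene deletion can also have lost one parent's variants along much of a chromosome. Possibly only those cells survive the deletion. PCR at the target reveals nothing amiss.

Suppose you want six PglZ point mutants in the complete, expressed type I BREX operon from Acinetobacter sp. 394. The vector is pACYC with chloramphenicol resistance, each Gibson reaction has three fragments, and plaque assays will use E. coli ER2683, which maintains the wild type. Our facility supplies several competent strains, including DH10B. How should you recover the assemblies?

Recovery requires growth with the operon switched on, so any harm it does rewards inactive copies. These would persist like the silent reporters and, like the Candida clones, pass a local check. All six residues could then appear essential.

Which host avoids this has to be learned by experience. DH10B returns this operon with inactivating mutations, probably through such selection, while ER2683 returns correct constructs. Put your reactions straight into ER2683, even if its efficiency is lower, and plate on 25 µg/mL chloramphenicol. Send us several clones of each mutant for whole-plasmid sequencing, and freeze the verified ones in that same strain.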